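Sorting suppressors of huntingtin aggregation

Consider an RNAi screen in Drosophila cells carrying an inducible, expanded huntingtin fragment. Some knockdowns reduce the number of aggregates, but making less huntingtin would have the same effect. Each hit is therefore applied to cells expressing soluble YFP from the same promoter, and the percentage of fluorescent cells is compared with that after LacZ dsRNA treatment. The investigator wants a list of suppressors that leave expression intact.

A dsRNA against a foreign gene can still silence host genes, and a single short match may be enough to dim a reporter. If LacZ wells retain 80% of normal signal, a hit that equals them has also lost 20%. Evidence for this is limited and qualitative, so test your own control.

First search both strands for 19-nucleotide matches to fly transcripts, preferring a control with none. Then make the decisive comparison: plate LacZ beside untreated cells and an unrelated control dsRNA, inducing all alike. Record intensity per cell, since percent positive conceals partial dimming. From independent experiments, estimate c, each control's signal divided by the untreated signal, with a confidence interval.

Agreement well within your tolerance requires no correction. Equal drops in both controls suggest a general dsRNA effect, for which dose-matched controls remain the baseline. A drop in LacZ alone calls for replacing it. Multiply existing hit ratios by its c provisionally, then retest survivors in both the YFP and huntingtin lines. Until checked, hits are merely "indistinguishable from LacZ dsRNA, whose neutrality is untested."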